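A mass spectrometrist would naturally assume that removing most of the sodium from plasma must shrink the signals of sodium-bound amino acids. Yet polar ones that leave the separation column after sodium can give larger signals, probably because sodium was hindering their conversion into detectable ions.

Veterinary laboratories meet a similar surprise when testing sheep nasal swabs for a respiratory bacterium. Diluting the DNA tenfold can reveal more carriers, because something in the extract, possibly background DNA, inhibits amplification. In both cases, material that arrives with the target hampers its detection.

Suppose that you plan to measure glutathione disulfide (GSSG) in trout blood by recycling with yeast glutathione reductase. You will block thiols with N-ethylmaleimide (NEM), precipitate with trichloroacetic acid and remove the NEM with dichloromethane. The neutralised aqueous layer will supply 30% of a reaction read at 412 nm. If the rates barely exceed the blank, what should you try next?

Before adding more extract, consider how much of this reaction is already processed sample. Whatever the preparation leaves behind rises with the dose, and can cancel the benefit of extra target.

Here the reductase corresponds to the ionisation or amplification step, and dissolved dichloromethane is the probable counterpart of sodium or the swab's inhibitor. Slow rates could be mistaken for scarce GSSG. Dilution would spend signal that you cannot spare, but this suspect is one you add yourself, so you can replace it.

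In the human blood assay, dichloromethane costs about half the rate, and chloroform and ethyl acetate cost more. We suggest 1-octanol, which preserves about 95% without evaporation. Shake 150 µL of supernatant with 750 µL for two minutes, spin, and discard the upper layer, for three rounds in all. Process the standards identically. To confirm the benefit for trout, split a GSSG-spiked supernatant between the two solvents and see whether the octanol portion runs faster.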